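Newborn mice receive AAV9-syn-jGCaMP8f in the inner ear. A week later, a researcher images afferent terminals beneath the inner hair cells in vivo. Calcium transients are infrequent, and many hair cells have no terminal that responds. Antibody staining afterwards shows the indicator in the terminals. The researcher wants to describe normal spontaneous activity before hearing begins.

**Question 1. Do these recordings show that the terminals are normally quiet?**

They do not. This injection probably produces too little indicator for such small structures, leaving weak transients buried in photon noise. Rates can come out around tenfold below those from transgenic labelling. Staining shows that protein is present without showing that it was bright enough in life. Dividing by the number of labelled terminals also fails, because the missed events remain uncounted.

**Question 2. How should the baseline be obtained?**

Repeat the experiment in Snap25-GCaMP6s mice, or in NeuroD1-Cre mice with Cre-dependent GCaMP6f. Sufficient expression outweighs a newer sensor. Record for at least five minutes, count ΔF/F0 peaks that exceed twice the trace's standard deviation and last over 200 ms at half maximum, and divide by duration.

**Question 3. How certain is the explanation, and how could it be checked?**

Evidence is limited, and expression has not been isolated as the cause. Plot each terminal's rate against its resting brightness and noise, and compare with a transgenic reference. Lower rates in dimmer terminals would point to missed events.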